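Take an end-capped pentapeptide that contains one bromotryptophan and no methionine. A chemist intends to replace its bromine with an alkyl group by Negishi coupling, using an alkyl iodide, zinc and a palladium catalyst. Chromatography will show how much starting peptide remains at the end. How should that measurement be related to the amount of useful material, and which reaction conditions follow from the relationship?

Begin with the main fates of the peptide. A fraction S remains as bromide, a fraction P becomes product, and a fraction D has its bromine replaced by hydrogen. Neglecting other losses, S + P + D = 1, so conversion is 1 − S = P + D. Conversion can therefore be high when product is scarce. Measure all three species and choose conditions by P.

Next, ask what limits P. The usual solvent is neat DMF, but the 7-bromo pentapeptides dissolve poorly in it and often give little product. DMSO dissolves them and improves coupling. Better dissolution is the likely reason, although DMSO may instead affect organozinc formation or palladium coordination. Choosing by P works in either case.

Dissolving the peptide does not make D zero. With protected iodoalanine in DMSO, 7-bromo pentapeptides beginning with leucine, aspartate or serine give nearly half product and about a quarter debrominated peptide. On a 6-bromo pentapeptide, DMF-rich DMF/DMSO mixtures give high P and low D.

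The procedure follows:

1. Stir zinc (16 g) in 2% HCl (100 mL) for about 4 minutes. Wash quickly with water, ethanol, acetone and dry ether. Vacuum-dry at 100 °C for 1 hour, store under inert gas, and redry for 30 minutes before use.
2. Degas the peptide (1.0 equivalent) in the DMSO-containing solvent with argon for 30 minutes.
3. Keep zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%) under argon for 10 minutes. Add solvent, iodide (4.0 equivalents) and finally peptide. A solid iodide goes in with the zinc.
4. Purge for 5 minutes, seal, and stir vigorously at 40 °C for 24–48 hours.
5. Cool, centrifuge, measure P, S and D, purify by reversed-phase HPLC and check by NMR.

For the solvent in steps 2 and 3, start with anhydrous 3:2 DMF/DMSO for a 6-bromo peptide and neat anhydrous DMSO for a 7-bromo peptide.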